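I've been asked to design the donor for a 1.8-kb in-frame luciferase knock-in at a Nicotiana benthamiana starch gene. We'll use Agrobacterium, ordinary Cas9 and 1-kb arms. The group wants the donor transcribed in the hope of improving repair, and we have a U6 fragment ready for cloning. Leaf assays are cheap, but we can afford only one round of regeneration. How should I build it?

I am adding an element that has both a location and a direction, and habit would settle both for me. If an element's effect depends on its arrangement, trying only the customary one can make it look worthless.

I would instinctively put U6 on the left, reading forward. If that failed, I might spend our one regeneration on a basic donor and recover nothing.

The known result, unexplained and limited to one locus, is that U6 can give about fourfold more signal from the right end while giving no gain from the left. So I'll build three donors: promoterless, left-forward, and right-backward, with each promoter outside the arm and guide sites around the whole module. I'll use intron-containing luciferase, keep Cas9 and guides constant, and read leaves after two days. The best ratio to promoterless across three independent experiments decides which goes into culture.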